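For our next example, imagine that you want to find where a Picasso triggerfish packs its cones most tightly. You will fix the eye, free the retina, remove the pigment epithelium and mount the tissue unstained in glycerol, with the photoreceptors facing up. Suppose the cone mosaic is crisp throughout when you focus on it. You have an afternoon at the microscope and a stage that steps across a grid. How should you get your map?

Most people would count cones on a regular grid and sample the densest region more finely, and here they would be right. Extra care is needed when this fish's ganglion cells are stained with cresyl violet. Those mounts can be too faint to count in places, with vitreous clinging along the central meridian the likely culprit. But your retina is unstained, and you are viewing a clear mosaic from the photoreceptor side. Nothing depends on dye reaching the ganglion cells. Count the grid, resample the peak and draw your cone map.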